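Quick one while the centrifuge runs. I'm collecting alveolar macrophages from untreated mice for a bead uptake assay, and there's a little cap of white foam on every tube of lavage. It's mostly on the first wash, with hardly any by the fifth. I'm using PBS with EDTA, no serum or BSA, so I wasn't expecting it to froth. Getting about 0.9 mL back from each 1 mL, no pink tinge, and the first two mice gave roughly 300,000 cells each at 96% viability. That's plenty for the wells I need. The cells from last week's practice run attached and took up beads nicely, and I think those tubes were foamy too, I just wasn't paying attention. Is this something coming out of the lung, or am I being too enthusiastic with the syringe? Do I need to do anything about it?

That's pulmonary surfactant, and it's normal. It froths without any added protein, and the first wash removes most of it, which is why the foam fades by the fifth. Your 90% recovery, lack of blood and 96% viability all suggest your syringe technique is fine.

You don't need to change anything. As you process the tubes:

- Spin as usual, around 300 to 400 g for 5 to 10 minutes, and aspirate the foam with the supernatant.
- Resuspend gently in culture medium, leaving as little lavage fluid as possible, since EDTA hinders attachment.
- Let the cells adhere for an hour or two, then rinse with warm medium before adding beads, which clears residual surfactant.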